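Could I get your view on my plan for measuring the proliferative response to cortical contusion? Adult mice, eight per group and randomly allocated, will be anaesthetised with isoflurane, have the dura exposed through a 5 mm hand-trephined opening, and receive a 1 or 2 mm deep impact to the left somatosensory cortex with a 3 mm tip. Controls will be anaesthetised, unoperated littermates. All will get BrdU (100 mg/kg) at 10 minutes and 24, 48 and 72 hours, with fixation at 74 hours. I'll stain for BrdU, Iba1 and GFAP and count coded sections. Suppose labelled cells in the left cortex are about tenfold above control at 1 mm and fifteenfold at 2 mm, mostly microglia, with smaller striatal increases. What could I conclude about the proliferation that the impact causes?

Your controls keep their skulls intact, and that matters. Trephining a 5 mm window can bruise and inflame mouse cortex enough to make microglia divide within your labelling period. Normal cortex has so few dividing cells that surgery alone could plausibly give a severalfold rise. The contusion probably contributes most, but I can't tell how much, so tenfold and fifteenfold describe surgery plus impact, and the striatal increases share that ambiguity. Both injured groups had the opening, so their difference, if statistically sound, does show that deeper impact causes more proliferation. I'd add a craniotomy-only group with matched anaesthesia and BrdU, and measure the impact's effect against that.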